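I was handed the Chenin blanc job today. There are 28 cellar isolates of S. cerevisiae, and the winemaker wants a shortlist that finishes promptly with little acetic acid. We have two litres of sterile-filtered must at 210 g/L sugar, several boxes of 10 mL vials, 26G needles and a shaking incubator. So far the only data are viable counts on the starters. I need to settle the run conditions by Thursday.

My numbers will come from CO2 escaping through a needle and from whatever the yeast leaves in the liquid. Oxygen can influence both, which is probably why shaking such small vials makes replicates diverge. So I want 5 mL per vial, standing still.

Could I save must by shaking 3 mL? No, because acetaldehyde and acetic acid would climb way past wine values, even with average weight curves resembling a bigger shaken fermenter's. Shaking 5 mL would probably lower acetic acid and flatter my isolates.

I'll pitch 2 × 10⁶ viable cells/mL, incubate at 24 °C and weigh three times a day. Theoretical CO2 is 0.482 × 210, or about 101 g/L. I'll report times to 35%, 50% and 80% of that, subtracting the time to 2 g/L. Only wines below 1.5 g/L sugar enter the chemistry comparison.

Labs don't all agree about shaking, and my must may behave differently. I'll first put four isolates through still and shaken conditions, six vials each, and check relative scatter and whether both compounds look wine-like.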